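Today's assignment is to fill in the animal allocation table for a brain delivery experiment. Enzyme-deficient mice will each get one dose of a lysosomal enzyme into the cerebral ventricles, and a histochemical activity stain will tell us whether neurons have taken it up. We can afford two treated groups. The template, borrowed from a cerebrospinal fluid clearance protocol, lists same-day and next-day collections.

Both template slots could give me a false negative. Enzyme can leave the fluid and spread through the brain well before neurons hold enough to stain. For β-galactosidase, the first day's signal is largely perivascular, and neuronal staining takes about two days.

I will enter 48 hours for the main group and 72 to 96 hours for the other, treating any vessel-only result as a reason to look later. This timing has a narrow evidence base, so for a different enzyme I would first run a pilot across several days.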